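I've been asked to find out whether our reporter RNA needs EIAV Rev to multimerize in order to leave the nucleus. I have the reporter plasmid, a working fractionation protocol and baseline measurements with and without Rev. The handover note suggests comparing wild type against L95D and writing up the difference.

That comparison would probably say yes for any reporter, since L95D also spoils nuclear localization. I need a mutant that gets inside. I'll put an SV40 nuclear localization signal on L95D's C-terminus, which leaves self-association broken. Localization won't recover fully, so I'll judge any drop against a short control transcript. E109K is my other option: it localizes normally, but it's milder and could miss something. I should also work out our RNA's length, retained introns included. Longer transcripts tend to depend more on multimerization, so my write-up can cover only this one.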